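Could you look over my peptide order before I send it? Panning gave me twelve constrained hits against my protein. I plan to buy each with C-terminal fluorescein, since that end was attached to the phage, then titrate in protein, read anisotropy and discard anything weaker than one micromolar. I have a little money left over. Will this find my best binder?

Spend the remainder on unlabelled copies. Carrying phage does not prove that an end can carry fluorescein, and your cutoff could discard a nanomolar binder impaired by its dye. We know this is possible, but not how frequent it is.

Run your planned titrations, then measure the unlabelled copies by surface plasmon resonance, or by competition against their own tracers with a full equilibrium fit. Base your ranking and cutoff on those results. If you can also afford N-terminal conjugates, add them, as a large gap between the two positions flags interference.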